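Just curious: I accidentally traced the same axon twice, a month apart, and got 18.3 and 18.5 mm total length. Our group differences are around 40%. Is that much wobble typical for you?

That's about 1%, which is very good repeatability for manual tracing. Differences of a few percent are ordinary, arising from where you place nodes, how you follow the axon in depth and where you decide a faint tip ends.

Against a 40% group difference it's negligible, and variation between axons and animals will matter far more. One repeat isn't a formal error estimate, but nothing here calls for retracing.

Keep the first tracing so this axon is treated like the others, make sure it appears only once in the dataset, and carry on.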